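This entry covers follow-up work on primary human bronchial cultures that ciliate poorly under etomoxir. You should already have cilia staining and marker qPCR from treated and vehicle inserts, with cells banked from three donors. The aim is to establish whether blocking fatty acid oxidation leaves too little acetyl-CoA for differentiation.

Acetate and citrate can each suppress airway differentiation at 5 mM, even after neutralization, possibly by inhibiting fatty acid oxidation. Evidence is limited and comes from mouse cells, so check each donor.

1. Culture vehicle, etomoxir, supplement-only and combined inserts with equal pH and sodium. This separates the supplement's effects from the drug's.
2. Read supplement-only differentiation first. If it resembles etomoxir, a failed rescue says nothing, even with acetyl-CoA restored.
3. Lower any suppressive dose and repeat before assaying metabolites, because those assays cannot reveal a masked rescue. A usable dose may not exist.
4. In other inserts, block SLC25A1 and ATP citrate lyase individually from airlift, then count mature cells. This restricts cytosolic acetyl-CoA without relying on supplements.
5. Verify depletion by histone acetylation, since ACSS2 can compensate. Blockade can diminish ciliation, but outcomes differ among labs, so use knockdown or BMS-303141 before logging a negative.
6. Treat a defect in healthy cells as compatible with cytosolic shortage, and normal ciliation despite depletion as evidence against it. Mitochondrial acetyl-CoA remains untested.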